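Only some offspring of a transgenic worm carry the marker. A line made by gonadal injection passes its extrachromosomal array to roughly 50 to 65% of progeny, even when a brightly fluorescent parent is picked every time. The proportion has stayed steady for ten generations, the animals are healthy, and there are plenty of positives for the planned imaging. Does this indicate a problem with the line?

No, that is normal for an extrachromosomal array, and 50 to 65% is a good working transmission rate. Arrays don't segregate as reliably as chromosomes, so some offspring miss out, and picking bright parents won't make the line breed true.

Carry on with the imaging, keep picking several positives per generation, and freeze a stock if you haven't already. Arrays are also lost during somatic divisions, so examine several animals before concluding that a cell lacks expression. You would only need an integrated or single-copy line if a later experiment required every animal to carry the transgene or more uniform expression.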